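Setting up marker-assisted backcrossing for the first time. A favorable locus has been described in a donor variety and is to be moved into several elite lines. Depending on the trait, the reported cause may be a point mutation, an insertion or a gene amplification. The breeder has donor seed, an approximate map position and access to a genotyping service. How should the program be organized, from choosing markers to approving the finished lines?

Plan on two or three backcrosses to each elite line, followed by selfing and field trials. First confirm the donor's phenotype and genotype all parents. Choose a marker for the locus, flanking markers within about 2 to 5 cM on each side, and 100 to 200 informative background SNPs. If the position is vague, retain the whole interval until you have confirmed linkage in a segregating family.

Match the assay to the cause. KASP suits a point mutation, while an insertion needs junction and empty site assays. For an amplification, measure copy number by ddPCR or qPCR in selected parents each generation, because arrays can shrink while linked markers stay unchanged.

Raise about 150 to 200 plants per backcross per line. Select carriers first, then close recombinants, then those with the most elite background. Aim for a crossover on one side in BC1 and the other in BC2, advancing three to five plants each time. Add BC3 if recovery falls short of about 95%.

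Self the best plants and select homozygotes, keeping noncarrier siblings as controls. Approve lines only after confirming the causal allele or copy number, the trait itself, and yield and quality against the elite parent at several sites, ideally over two seasons. Keep two or three independent recombinants per background in case one carries linkage drag.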